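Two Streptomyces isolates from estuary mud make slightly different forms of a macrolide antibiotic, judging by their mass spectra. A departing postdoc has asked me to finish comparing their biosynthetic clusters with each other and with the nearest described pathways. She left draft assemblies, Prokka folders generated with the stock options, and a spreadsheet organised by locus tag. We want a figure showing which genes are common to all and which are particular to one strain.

What would a blank in this figure mean? If I build on her annotations, it could mean merely that Prokka found an RNA there and discarded the overlapping coding sequence. It does that by default, even for a poor tRNA facing the other way. antiSMASH cannot fill such a blank, because its gene caller only starts when a record has no genes. Agreement between our isolates would be no comfort either, as near-identical DNA can trigger the same mistake twice.

Above all, then, I must go back to unannotated DNA.

1. I run `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir mud1_results mud1.fna`, and repeat it for the second isolate. This gives me calls untouched by the overlap rule, along with a list of described relatives.

2. I have the relatives' genes called afresh too, wherever their DNA is available, in case their authors lost the same gene. I carry over the published names and functions.

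3. I align the clusters by protein resemblance and gene arrangement. Only then do I link to her spreadsheet through coordinates and strand, highlighting genes found by just one route.

4. I test every blank with tblastn and inspect the space between the genes that should flank it. A solitary tRNA in an enzyme-sized gap calls for reading her Prokka log or repeating the annotation with `--cdsrnaolap` to see whether a gene returns.

5. I weigh disputed sites. The gene gains credit if its frame is full length and relatives have close homologues in that place. The tRNA loses credit if it is antisense within the frame, its stems pair badly, and more typical versions exist elsewhere in the genome.

6. I use five colours: present, present with an annotation conflict, disrupted, absent, and unresolved. The last covers positions past a contig end.

Reports of this problem are too sparse to say how likely it is here, so the highlighted genes will be my check. The legend should also say that a predicted gene is no guarantee of an active protein.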